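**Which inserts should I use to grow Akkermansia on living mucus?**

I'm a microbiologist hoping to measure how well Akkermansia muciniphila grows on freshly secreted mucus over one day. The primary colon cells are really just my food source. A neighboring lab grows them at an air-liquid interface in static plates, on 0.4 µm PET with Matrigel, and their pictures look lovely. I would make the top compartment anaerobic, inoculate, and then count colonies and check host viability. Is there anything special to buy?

Get 8 µm PET and bond a thin collagen I film to it before applying Matrigel. Treat the membrane with plasma, aminosilane, and glutaraldehyde, gel neutralized collagen on it, and dry at 40 °C for at least five hours. Cells won't become confluent on the big pores otherwise.

Your neighbors' setup works in air, but with anaerobic gas and bacteria the epithelium can collapse, so your counts could reflect growth on debris and leaked medium. The fix isn't widely validated, so try both supports through your whole protocol and inspect every membrane for holes.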